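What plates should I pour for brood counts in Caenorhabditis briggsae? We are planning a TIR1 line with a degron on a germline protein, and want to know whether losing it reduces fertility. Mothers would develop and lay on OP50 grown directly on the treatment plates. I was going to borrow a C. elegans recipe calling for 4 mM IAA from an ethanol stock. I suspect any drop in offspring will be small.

Start with 1 mM K-NAA, the potassium salt of naphthaleneacetic acid, and test it beside IAA on brood size itself. To make it, add 4 mL of a 250 mM solution in water to a liter of agar at roughly 50°C.

The borrowed recipe puts the mothers' food at risk. OP50 lawns are poorer on about 4 mM IAA or free naphthaleneacetic acid from ethanol than on K-NAA, and underfeeding could mimic your small fertility defect.

In C. elegans, IAA and K-NAA can also produce different phenotypes without either being the consistent winner. That is good reason to try both in your species, especially before reporting little or no effect. Include untagged mothers throughout, pair K-NAA with plain agar, and pair IAA with matching ethanol. The required percentage is the stock's ethanol percentage multiplied by final auxin concentration over stock concentration.

Look at the lawns and measure protein loss too, since rapid depletion at 1 mM is known from C. elegans larval uterine and vulval cells and needs checking in your germline. Stay at 1 mM unless that measurement shows inadequate depletion.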